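Why would a constant change between bottles? Isotope effects, which describe how strongly microbes favour one isotope, shouldn't depend on how heavily their water is labelled. Yet fitted values can drift with the label, probably because they soak up oxygen exchange that the model misses.

Sleep recordings from inside the skull set a similar trap. Their power spectrum has a bend, and if you insist on a straight line, a bend moving to lower frequency is reported as a steeper slope. In both cases, something left out moves a number left in.

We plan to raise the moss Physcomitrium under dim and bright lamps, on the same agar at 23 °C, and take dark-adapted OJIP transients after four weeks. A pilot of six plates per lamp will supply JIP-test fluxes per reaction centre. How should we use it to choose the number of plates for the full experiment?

The pilot's effect size comes through a model with a built-in omission, and will include whatever that omission contributes. Our missing exchange or bend is excitation passing between photosystem II units. It probably slows the initial rise, so the better-connected group's fluxes are understated more. We could end up powering the experiment to detect an artefact. In orchids, on slender evidence, correction lifts the dim-to-bright ratio by about a quarter. Moss needs its own check.

1. Save each trace's readings at 50, 100 and 300 µs, 2 ms (FJ) and the peak (Fm).
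2. Compute VJ = (FJ−F50)/(Fm−F50), W = (F100−F50)/(FJ−F50) and WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5).
3. Find the curvature, C = (WE−W)/[VJ×W×(1−WE)], and inspect traces giving negative or extreme values.
4. Multiply each trace's fluxes by its own 1 + C.
5. Estimate effect and variance both ways, and grow enough plates to test corrected fluxes alongside uncorrected ones.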